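When black pepper somatic embryos are converted to plantlets in hormone-free liquid Schenk and Hildebrandt (SH) medium, the usual 3% sucrose gives weak taproots. Adding a charcoal rooting passage still leaves you losing about half the plants during hardening. With 3% glucose, more embryos convert, the plantlets are greener and less glassy, and their taproots are thick and branching. Nearly all survive direct potting.

Multiply embryos on hormone-free SH with 1% sucrose in darkness at 25°C, because they barely multiply in 3% glucose. For conversion, prepare liquid SH with 3% glucose, pH 5.8, and autoclave at 121°C for 15 minutes. Add about 50 mg of embryogenic mass, torpedo stage onward, to 50 mL in a 250 mL flask. Shake under 16-hour days, replacing the medium after 15 days.

At 30 days, pot into 1:1 sand and potting soil in 4 × 4 cm pots. Cover with moistened clear bags for 15 days at 25 ± 2°C and 70% humidity, under 16-hour days at 400 μmol/m²/s. Move any poorly rooted plantlets first to solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal, a workable step whose benefit for survival is unknown.

At equal weight, glucose has nearly twice the molarity of sucrose, but starting osmolarity alone does not explain the roots. At essentially the same molarity as glucose, fructose gives thin roots and sorbitol gives unhealthy, poorly rooted plantlets. One possible explanation is that faster glucose uptake and effects on auxin transport build better roots, which then improve survival. Sucrose plantlets may instead die from their glassiness or the extra passage. Glucose with direct potting works whichever explanation is right.

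If your system differs or the switch fails, split one embryo batch between 3% glucose and 3% sucrose in at least three flasks each, score roots and glassiness at 30 days, then pot both directly and count survivors after hardening. Choose glucose if it establishes more plants, keep sucrose if it does as well, and examine embryo quality and hardening if both do badly.

The advantage holds for Karimunda and its selection Sreekara, converted in shaken liquid and hardened in a plant room. Transgenic and bioreactor plantlets also survive well after glucose conversion. Unrelated cultivars, other species, rooting of micropropagated shoots and field survival are untested, so treat glucose as a reasonable first choice for other pepper cultivars and an open question elsewhere.

For black pepper somatic embryos, multiply on 1% sucrose, convert in 3% glucose and pot directly.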